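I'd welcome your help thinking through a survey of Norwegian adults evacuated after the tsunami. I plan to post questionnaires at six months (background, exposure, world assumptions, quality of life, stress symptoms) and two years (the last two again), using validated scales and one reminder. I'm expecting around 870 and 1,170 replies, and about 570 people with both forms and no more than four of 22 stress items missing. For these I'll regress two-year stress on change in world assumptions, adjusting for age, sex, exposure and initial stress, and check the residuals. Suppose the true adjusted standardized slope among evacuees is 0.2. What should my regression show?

The association must pass from the evacuees through two mailings and a completeness filter before reaching the regression. The largest loss is of people, since the 570 retained may differ from the rest in exposure, distress or quality of life. However, shifting those averages does not itself shift a slope. Selection on age, sex, exposure or initial stress is largely handled by adjusting for them. Substantial bias would require participation to depend strongly on two-year stress beyond those predictors, or the relationship to differ markedly among nonrespondents. Neither is suggested here, so a small distortion is more plausible.

The next step turns experience into scores. World assumptions are collected once, so change must mean change reported at six months, and the slope refers to that measure. Imperfect reliability may weaken it slightly, while allowing four missing items out of 22 loses little information if totals are prorated.

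With 570 people and initial stress explaining a good share of later stress, the standard error should be roughly 0.03 to 0.04. The regression should therefore show a standardized slope near 0.2, with a 95% confidence interval of roughly 0.13 to 0.27, very probably excluding zero.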